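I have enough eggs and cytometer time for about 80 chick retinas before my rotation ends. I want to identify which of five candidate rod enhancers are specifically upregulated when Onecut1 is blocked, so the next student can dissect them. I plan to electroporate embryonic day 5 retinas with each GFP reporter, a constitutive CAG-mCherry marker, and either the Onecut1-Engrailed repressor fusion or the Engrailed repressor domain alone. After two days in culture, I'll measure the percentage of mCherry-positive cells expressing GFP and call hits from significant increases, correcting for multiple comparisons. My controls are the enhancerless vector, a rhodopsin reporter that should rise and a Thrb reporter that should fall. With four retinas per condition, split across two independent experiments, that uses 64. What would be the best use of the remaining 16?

Your readout counts cells whose GFP crosses a threshold, so it depends on how much reporter they hold as well as on enhancer activity. The plasmids enter dividing progenitors and are diluted over the next two days. If the Onecut1 fusion changes when those cells stop dividing, or which descendants survive, the mCherry population could contain more cells with enough plasmid to score positive. Almost any weakly active enhancer might then appear to rise. Gating on mCherry deals with electroporation efficiency, but its brightness is only a partial check on this, since CAG output can itself change with cell state.

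Now think about what your controls would do in that situation. Rhodopsin would rise, as you expect anyway. Thrb would probably still fall, because direct repression by the fusion could overwhelm a general boost. The enhancerless vector would catch strong activation of the basal promoter, but it may sit so far below threshold that a modest boost stays invisible. All three could behave perfectly while your candidates rose for a reason unrelated to rods.

Other worries are better covered. Engrailed alone is a sensible comparison for effects of the repressor domain. If the fusion turns would-be cones into rod-like cells and the candidates switch on there, that is the biology you want, even if the regulation is indirect. You could use the spare retinas to go from four to five per condition, but that modest gain in precision would do nothing to distinguish a specific increase from a general one.

I would spend the 16 on two active reporters that have no rod preference and no expected dependence on Onecut1, each with both effectors and four retinas per condition. Choose ones in the same backbone with modest baseline activity, near that of your candidates, because a saturated reporter cannot show a rise. Run them within both experiments, and call hits by whether a candidate's increase exceeds theirs. I don't know that a general boost will occur, but I am fairly confident this is the most useful gap to close before someone spends months dissecting your hits.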